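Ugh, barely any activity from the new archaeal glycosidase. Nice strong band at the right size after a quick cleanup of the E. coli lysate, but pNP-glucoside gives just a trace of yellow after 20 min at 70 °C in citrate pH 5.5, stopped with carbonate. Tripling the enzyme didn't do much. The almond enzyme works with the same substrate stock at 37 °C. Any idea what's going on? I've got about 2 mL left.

My best bet is that the band is mostly inactive protein, or the enzyme prefers another sugar. Tripling it should have tripled a real signal, so that trace may just be background hydrolysis.

1. Run a no-enzyme blank at 70 °C, and check that the stopped mix reaches pH 10.
2. Heat 50 µL in your pH 5.5 citrate at 70 °C for 20 minutes, spin hard and run both fractions on a gel. If the band pellets and your cleanup was a heat step, try affinity purification from unheated lysate, since enzyme that survives heating at neutral pH may still precipitate in acid. Otherwise, re-express at 18 °C or try a solubility tag.
3. If it stays soluble, try pNP-galactoside, mannoside, xyloside and the alpha-glucoside, guided by its GH family.
4. Screen pH 4.5 to 7.5 in acetate and phosphate at 70 and 90 °C, with blanks, since many archaeal enzymes need more heat.

Use 5 µL per assay, and desalt a little first if it contains Tris or imidazole, which can inhibit glycosidases.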